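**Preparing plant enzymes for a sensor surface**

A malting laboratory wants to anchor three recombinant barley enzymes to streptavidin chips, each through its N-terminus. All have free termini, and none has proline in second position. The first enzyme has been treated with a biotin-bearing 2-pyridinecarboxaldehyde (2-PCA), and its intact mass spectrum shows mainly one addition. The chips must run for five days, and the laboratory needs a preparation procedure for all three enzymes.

An intact mass counts attached groups without locating them. Even 2-PCAs can form lasting adducts away from both the terminus and lysine, although evidence is too sparse to say how often. Yield and lifetime also vary with each protein–reagent pairing, so the first enzyme cannot stand in for the others.

Test every enzyme with several reagents, including two different 2-PCAs and a triazolecarbaldehyde. Incubate 50 µM protein with 100 equivalents in phosphate, pH 7.5, for 23 hours at 37 °C. Take spectra before and after 24 hours of dialysis at 4 °C. Divide the single-addition intensity by the total for all forms, including unmodified enzyme, and report multiple additions separately. Where these survive dialysis, the single addition is also suspect: locate it by digestion and tandem mass spectrometry, or switch reagents.

Then track label loss over five days at storage and chip temperatures, dialyzing so that released reagent cannot reattach. Give each enzyme whichever reagent leaves the most single, terminal label on day five, and confirm this with the biotin version.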